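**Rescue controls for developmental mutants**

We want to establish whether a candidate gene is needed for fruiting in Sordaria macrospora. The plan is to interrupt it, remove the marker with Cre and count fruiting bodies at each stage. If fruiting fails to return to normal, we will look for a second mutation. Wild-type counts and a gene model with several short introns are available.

Intron insertion is conventional, but the loxP left behind can impair function despite intact splice signals, mimicking a second mutation.

1. Insert about 7 bp upstream of a reliable start codon, deleting nothing. The cassette can still inactivate the gene, while its scar can be nearly harmless.
2. Minimise the scar and add no start codon, to protect translation.
3. Compare several PCR-confirmed excisants with mutant and wild type for timing and extent of fruiting. Evidence is thin and labs' findings conflict, so check the scar's effect before blaming another mutation.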